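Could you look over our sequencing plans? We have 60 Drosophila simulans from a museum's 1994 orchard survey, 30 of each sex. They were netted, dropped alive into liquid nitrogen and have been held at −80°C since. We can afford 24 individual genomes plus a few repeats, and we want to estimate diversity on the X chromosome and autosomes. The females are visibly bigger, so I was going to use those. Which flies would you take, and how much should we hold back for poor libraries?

A hasty plan would see "museum flies", switch to males and lose half your X chromosomes for no benefit.

That switch makes sense for tiny insects that air-dried on pins a century or two ago. There, preservation seems to outweigh tissue mass. A 1 mg male can give a good genome, while weak libraries come mainly from the larger females, possibly because they decay longer before drying. Even that pattern varies between labs and may not hold everywhere.

Your flies went alive into liquid nitrogen and stayed frozen, so neither sex spent time decaying as it dried. Go ahead with females.

1. Choose 24 intact females from across the survey. They supply 48 X chromosomes, where males would supply 24, with the X at half depth.
2. Keep them cold until lysis, then homogenize and extract each with your usual single-fly protocol. Include a blank.
3. Measure DNA yield and fragment size, and prepare standard indexed libraries. Expect DNA long enough to need fragmentation and to suit paired 150 bp reads.
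4. Calculate the reserve as 24 times your facility's usual repeat rate for frozen flies. If that is one tenth, allow for three repeats. Your six spare females cover this.
5. Sequence shallowly and inspect insert length, mapped fraction and duplication. This checks preservation in your own material. If some libraries look degraded, review their box and thaw records.
6. Rebalance the pool and sequence fully. Flag genomes below 10× depth or 80% breadth, top up those with unique molecules remaining, and replace the others.
7. Confirm that the ratio of X to autosomal depth is near 1, then call diploid genotypes and estimate diversity as usual.

You need no extra allowance for body size.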